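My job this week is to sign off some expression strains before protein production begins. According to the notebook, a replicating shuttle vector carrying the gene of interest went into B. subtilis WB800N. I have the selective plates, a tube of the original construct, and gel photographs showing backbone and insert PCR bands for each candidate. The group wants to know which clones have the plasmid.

What catches my eye is the strain name. Like its parent WB800, WB800N harbors an integrated pBR322-derived plasmid, so bla, the ColE1 origin, much of tetA, and cat sequence are already chromosomal. Here neo interrupts cat, but the flanking pieces remain available for recombination.

That makes the backbone photographs uninformative, as the host alone should amplify. It also means our vector could have donated its marker or its whole cassette to the chromosome. Neither growth nor the insert band establishes free plasmid.

I will ask whether we can use KO7, which has no such remnants. If we cannot, I will restreak the candidates and take the untransformed strain through everything with them. After 30 minutes at 37 °C in 1 mg/mL lysozyme, I will miniprep the cells and load cut and uncut DNA next to our original construct. I will sign only for clones with free plasmid and the entire expected digest, both missing from the host. I know of no measurement of how often integration occurs, so each clone needs its own check.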